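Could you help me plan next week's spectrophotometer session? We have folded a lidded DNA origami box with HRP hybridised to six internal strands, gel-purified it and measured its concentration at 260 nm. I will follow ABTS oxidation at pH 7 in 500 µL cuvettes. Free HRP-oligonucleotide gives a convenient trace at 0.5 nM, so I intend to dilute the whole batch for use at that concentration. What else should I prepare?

Keep the batch concentrated until you have measured its activity. Well-loaded closed cages can reach nine or ten times free HRP's turnover with ABTS at pH 7.5, which could overrun your trace. Open tubes at pH 5 can instead deliver a fifth with o-phenylenediamine, and less with TMB. Findings conflict, and geometry is not an established explanation. Try 0.1 to 40 times your reference concentration beside free conjugate in identical ABTS buffer. Divide the boxes' blank-corrected initial slope per nanomolar by the conjugate's, then use 0.5 nM divided by that ratio.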